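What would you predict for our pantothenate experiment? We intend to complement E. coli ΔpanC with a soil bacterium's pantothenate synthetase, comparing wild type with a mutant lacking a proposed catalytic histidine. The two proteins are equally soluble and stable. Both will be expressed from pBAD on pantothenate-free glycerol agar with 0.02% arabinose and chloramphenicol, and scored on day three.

Misfolding is the usual objection, but equal stability answers it. Look instead at how little activity a positive result needs. When the threshold is low, an incompletely disabled part can cross it. In brain tracing, slight leakage of a switched-off receptor is probably why unconnected cells take up label.

Your threshold is a vitamin requirement, and induction supplies many copies of the weakened enzyme. I suspect that the mutant could grow, wrongly dismissing the histidine. The precedent is biotin, where induction can rescue an esterase's catalytic Ser-to-Ala mutant, although cells need considerably more pantothenate.

Find out by adding 0.2% glycerol plates without arabinose, and an empty-vector control. Judge there if wild type grows well and vector doesn't, or else at the lowest dose that lets wild type complement. If the mutant grows only at higher induction, count it as badly impaired and keep the histidine as a catalytic candidate.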